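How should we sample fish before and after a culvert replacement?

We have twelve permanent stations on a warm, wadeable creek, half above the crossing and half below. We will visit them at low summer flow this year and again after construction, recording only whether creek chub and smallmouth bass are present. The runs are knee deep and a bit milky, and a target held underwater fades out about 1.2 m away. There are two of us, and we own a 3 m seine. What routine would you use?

Best answer: The usual choice in milky water is the seine, but it is likely to record false absences, which could later look like colonization. Cloudiness lowers detection with a net as well as by eye. For chub and bass, snorkeling often gives two to three times as many detections, though sometimes the methods tie, and it tends to stay ahead near 1 m visibility. Your knee-deep runs also favor it, since depth up to roughly 0.4 m helps a snorkeler and does nothing for a small seine.

Use this routine in both years.

1. Measure horizontal underwater visibility on arrival, and snorkel if it exceeds 1 m. Use capture gear if it is below that, the station is too shallow, or you need specimens for identification.
2. Make each station 100 to 200 m long. In good daylight, work upstream through all wadeable habitat at about 2 m per minute, taking a lane each where the creek is wide. Walk slowly and scan the bed wherever your mask won't go under.
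3. Go at least twice each summer, logging clarity, depth, velocity and temperature.
4. If you add untested species, try both methods at a few stations. Snorkel first, since hauling disturbs the habitat. Don't assume an advantage for darters or fish that hide.
5. Fit an occupancy model for each summer. Let the logit of detection depend on species, method, your four measurements and depth squared, with species, clarity and depth effects differing by method.
6. Convert per-visit detection p into the chance of missing fish on k independent visits, (1 − p)^k. If p were 0.6, two visits would miss 16% of occupied stations, against 56% if it were 0.25. Check the uncertainty intervals, and add visits or another method where misses remain likely.

The support for this comes from only a few species, and it doesn't tell you how bigger seines or electrofishing would compare.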